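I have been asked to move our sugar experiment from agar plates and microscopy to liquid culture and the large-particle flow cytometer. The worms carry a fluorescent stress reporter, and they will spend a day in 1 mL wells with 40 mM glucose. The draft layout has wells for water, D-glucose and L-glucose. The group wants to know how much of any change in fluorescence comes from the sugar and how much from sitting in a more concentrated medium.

What would I conclude if both glucoses moved the reporter equally? I would be tempted to say osmolarity. But L-glucose, although not metabolized, has the same chemical reactivity as D-glucose and can reproduce a response to it. Subtracting it could erase the effect we want, however many worms the cytometer counts. The change that matters most is adding equimolar sorbitol, a nonreducing sugar alcohol, to the first run.

I will give each well 40 µL of water (W) or of 1 M D-glucose (D), L-glucose (L) or sorbitol (S), in a final 1 mL. I will expose L4 larvae for 24 hours to limit developmental effects, randomize well positions and repeat all four conditions on separate days.

Using well means, with day as a block, I will put a confidence interval on each term:

D − W = (S − W) + (L − S) + (D − L).

If effects add, these are the osmotic part, the nonosmotic part common to both glucoses, and the part peculiar to D-glucose.

Three similar solute responses would point to osmolarity. Two glucose responses without a sorbitol response would favor glucose itself, independent of metabolism. A response to D alone would suggest metabolism or stereospecific recognition. I must test D − S and L − S directly, because a nonsignificant S − W could just be noise.

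Live food bacteria can consume D-glucose and sorbitol, so I will repeat all four conditions with killed bacteria. If sorbitol is ambiguous, I will add a chemically unrelated osmolyte at matched osmolarity.

I am assuming that sorbitol imposes a comparable osmotic load, and none of this identifies a mechanism. Evidence for L-glucose activity is limited and varies with the readout, so these wells must establish it for ours. If L matches water while D does not, that still argues against osmolarity.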